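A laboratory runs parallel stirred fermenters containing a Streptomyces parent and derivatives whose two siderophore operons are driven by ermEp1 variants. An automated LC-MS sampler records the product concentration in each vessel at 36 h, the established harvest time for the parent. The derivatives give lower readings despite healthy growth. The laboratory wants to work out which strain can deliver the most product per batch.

Dividing each reading by the parent's is customary, but that ratio confounds production rate with production time. Neglecting degradation, dP/dt = qX, where P is titer, q is specific productivity and X is biomass. Approximating qX by a constant r between onset a and shutdown b gives

P(t) = r × max(0, min(t, b) − a).

One reading cannot determine three unknowns. Nominally constitutive ermEp1 variants can shift a from about 12 to 24 h and postpone b by days. At equal r, this halves P(36), although the final titer, r(b − a), may be greater.

We therefore need curves. Measure each product form and dry biomass in triplicate every 12 h for at least 96 h, more often between 12 and 30 h. Bracket a between the last negative and first positive samples, continue to a plateau, and compare maxima. This also tests the delay, whose generality is uncertain.

Because r also depends on operon balance, measure each promoter over time as (reporter activity − promoterless activity) / dry biomass, confirm with RNA, and test single replacements.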